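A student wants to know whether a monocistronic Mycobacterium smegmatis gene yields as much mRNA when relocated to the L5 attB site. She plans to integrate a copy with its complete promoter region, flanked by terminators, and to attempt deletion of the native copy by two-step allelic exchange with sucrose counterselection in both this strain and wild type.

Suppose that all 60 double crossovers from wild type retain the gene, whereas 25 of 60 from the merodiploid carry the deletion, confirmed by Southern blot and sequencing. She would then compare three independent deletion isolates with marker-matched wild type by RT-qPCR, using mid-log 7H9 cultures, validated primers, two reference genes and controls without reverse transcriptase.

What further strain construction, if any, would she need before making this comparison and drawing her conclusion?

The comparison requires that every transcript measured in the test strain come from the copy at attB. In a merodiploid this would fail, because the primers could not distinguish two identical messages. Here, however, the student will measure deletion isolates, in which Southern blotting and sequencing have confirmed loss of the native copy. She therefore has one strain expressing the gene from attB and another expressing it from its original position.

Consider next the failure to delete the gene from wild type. Does her conclusion depend on explaining it? The counts show that deletions are much easier to recover with a second copy present. The gene might be required for growth, or a viable mutant might just fare badly during allelic exchange. A claim of essentiality would therefore need another construction, such as exchanging the integrated copy for an empty vector. But she is making no such claim. Both strains in her comparison carry one intact copy, and the measurement means the same thing under either explanation.

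The rest of the design suits that measurement. A monocistronic gene with its complete promoter region has not been separated from an operon promoter, the terminators guard against readthrough, and the control matches the marker. With deletions in about 42 percent of the merodiploid's double crossovers, there is no sign that rare suppressors were needed, and three independent isolates should expose an odd clone.

She can go ahead with the strains she has. The expression ratio and its confidence interval will show how closely the attB copy matches the native one in mid-log 7H9 cultures.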